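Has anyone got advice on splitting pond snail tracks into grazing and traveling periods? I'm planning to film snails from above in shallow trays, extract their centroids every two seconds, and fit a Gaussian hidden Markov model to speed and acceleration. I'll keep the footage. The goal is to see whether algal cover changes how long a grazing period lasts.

Compare emissions before trusting the durations. Gaussians can split centroid tracks into seconds-long states, as people find with nematodes, though this isn't established for snails. Fit both Gaussian and Student's t emissions (three degrees of freedom) with identical features, pooled covariance and the same fixed switching penalty. Then watch the footage at the switches. If they mark real brief behaviors, adjust the penalty or add states. Otherwise, check your tracking if both fits fragment, and keep Gaussians if neither does. If only the Gaussian fit fragments, make t your first choice for measuring grazing periods.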